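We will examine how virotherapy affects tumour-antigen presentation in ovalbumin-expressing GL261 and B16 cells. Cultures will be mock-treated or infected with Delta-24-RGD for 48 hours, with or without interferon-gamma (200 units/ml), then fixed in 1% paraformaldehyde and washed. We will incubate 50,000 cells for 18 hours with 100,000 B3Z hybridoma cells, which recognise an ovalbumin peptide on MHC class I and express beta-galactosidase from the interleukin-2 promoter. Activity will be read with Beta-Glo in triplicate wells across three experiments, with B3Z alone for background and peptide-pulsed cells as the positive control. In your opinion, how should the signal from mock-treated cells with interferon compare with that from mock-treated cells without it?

Let's start at the light and work backwards. Beta-Glo reports beta-galactosidase, which B3Z makes when its T-cell receptor recognises the ovalbumin peptide SIINFEKL on H-2Kb. Both tumour lines come from C57BL/6 mice, so they have the right MHC allele. Interferon-gamma raises MHC class I, TAP and immunoproteasome components, and 48 hours is ample for this. Light fixation preserves the surface complexes, and B3Z needs little costimulation to respond to them.

Now suppose we had no ovalbumin at all. Could interferon-treated cells still switch the reporter on? They would need to drive calcium and NFAT signalling strongly enough to rival receptor recognition. Interferon does not normally do that, and we wash it away, while fixation largely stops further secretion. Extra adhesion molecules may help a real antigen response but should do little alone. The tumour cells' own beta-galactosidase is mainly an acidic lysosomal enzyme and should contribute little after fixation under these assay conditions. We would therefore expect readings near background. B3Z alone does not formally test this, so ovalbumin-negative parental cells would be useful confirmation, especially in the infected arms, but virus cannot affect our mock comparison.

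Could something hide an increase? Interferon also induces PD-L1, but inhibition would have to cancel a substantial rise in peptide–MHC. That is unlikely with this sensitive hybridoma, particularly for B16, which starts with very little surface class I.

So we should expect a higher signal from mock-treated cells with interferon than without it in both lines, reflecting increased presentation of the ovalbumin peptide. The relative rise will probably be larger in B16, whose untreated signal may sit near background, while GL261 may have a higher baseline. We can subtract the B3Z-only reading and compare within each line, without assuming that the fold change in light equals the fold change in complexes.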